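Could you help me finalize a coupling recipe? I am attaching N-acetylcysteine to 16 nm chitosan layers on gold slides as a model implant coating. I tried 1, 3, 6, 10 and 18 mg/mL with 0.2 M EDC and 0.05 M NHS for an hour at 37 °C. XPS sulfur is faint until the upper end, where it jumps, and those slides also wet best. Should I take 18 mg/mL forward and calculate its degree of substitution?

Most people would take the highest sulfur, but that can select a slide whose coating has come off. Surplus N-acetylcysteine seems to replace adsorbed chitosan by bonding to gold. Better wetting is no reassurance, because contact angle can keep dropping during damage. Here is what I would do.

1. Repeat the series with buffer-only, EDC/NHS-only and thiol-only slides, verifying pH near 6.5 once everything is added.
2. Let coating survival decide first. Measure dry thickness and quantify Au 4f. Discard conditions that fall below the buffer-only thickness, with climbing gold confirming detachment.
3. Resolve the S 2p region and also discard anything with thiolate near 162 eV. Expect thinning to begin at a lower dose than this peak does.
4. For what remains, multiply total sulfur by the area fraction near 164 eV and select the first concentration where it flattens.
5. Recheck thickness and thiol after a week in phosphate-buffered saline at 37 °C.

Please do not calculate substitution for a damaged slide. Even its non-thiolate sulfur may not belong to the chitosan.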